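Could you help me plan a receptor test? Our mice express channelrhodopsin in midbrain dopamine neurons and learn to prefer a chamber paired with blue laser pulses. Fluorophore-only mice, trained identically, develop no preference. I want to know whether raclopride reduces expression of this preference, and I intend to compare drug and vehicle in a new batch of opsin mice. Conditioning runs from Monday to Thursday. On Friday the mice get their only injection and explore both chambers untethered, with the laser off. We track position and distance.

Your comparison within opsin mice suits this question.

Drugged opsin-free animals become essential when light is delivered while a drug is acting, particularly if the light is visible and the drug lowers activity. The drug can change how an animal reacts to illumination, and that reaction can pass for a surviving optogenetic effect. Your mice receive all their light before any raclopride, and none during the test. Your existing controls therefore experienced the laser in the relevant, drug-free state.

Proceed as follows.

1. Record each mouse's chamber preference before conditioning. Counterbalance the laser-paired chamber, so that a drug-induced liking for one floor or wall pattern does not look like altered memory.

2. Choose group sizes from the variability of your earlier preference scores and the smallest reduction you care about. Randomise mice to raclopride or vehicle, and condition them identically.

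3. On Friday, keep the delay from injection to testing constant, and score the recordings blind to treatment.

4. For each mouse, subtract time in the paired chamber before conditioning from time there on Friday, using sessions of equal length.

5. Confirm that the vehicle group acquired a preference. Then estimate the mean score under raclopride minus the mean score under vehicle, with a Welch 95% confidence interval.

6. Compare distance travelled and chamber crossings between treatments.

Give that last step particular attention. Raclopride can suppress movement, and a mouse that sits wherever you put it tells you little about preference. Pilot a dose that leaves the animals exploring both chambers, and set any exclusion rules beforehand.

If the score falls reliably while exploration remains adequate, report that raclopride reduced expression of the learned preference at that dose. If the interval includes both zero and a substantial reduction, the question remains open.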